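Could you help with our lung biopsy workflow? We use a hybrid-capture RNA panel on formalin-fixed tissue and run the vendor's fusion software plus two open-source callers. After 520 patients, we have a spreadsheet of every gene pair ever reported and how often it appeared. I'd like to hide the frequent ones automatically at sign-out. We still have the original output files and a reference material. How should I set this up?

Rebuild the spreadsheet from the original files so that a patient counts toward a pair only when two callers found it in the same specimen. Your present totals cannot distinguish a shared artifact from one program's bad habit, and that habit could hide a treatable fusion on which all three agree.

1. Unify gene names and match partners regardless of order, saving each caller's breakpoints, orientation and reads.
2. Apply the two-caller requirement to incoming biopsies first.
3. Hide pairs whose rebuilt count exceeds 10% of 520, raising that limit if your commonest driver comes close.
4. Track individual callers' frequencies. Discount a vote from the only caller that often reports a pair, and examine what remains.
5. Filter same-strand partners less than 200 kb apart and calls lacking four reads in any caller.
6. Let known pathogenic pairs through on two votes, and queue their solitary detections for review.

The rebuilt counts need local validation, so run diluted reference material and held-out positives with step 6 on and off. Review events that few of your callers detect, such as internal tandem duplications, separately.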